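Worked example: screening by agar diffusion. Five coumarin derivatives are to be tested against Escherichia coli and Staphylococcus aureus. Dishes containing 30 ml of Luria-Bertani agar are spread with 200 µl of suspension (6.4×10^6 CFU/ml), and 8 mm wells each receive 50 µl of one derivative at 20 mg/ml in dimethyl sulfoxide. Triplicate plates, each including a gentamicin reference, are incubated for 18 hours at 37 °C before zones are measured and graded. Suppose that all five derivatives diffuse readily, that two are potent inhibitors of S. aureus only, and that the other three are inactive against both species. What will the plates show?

In a well-diffusion assay, the compound spreads into the agar while the bacteria grow into a lawn. Its concentration falls with distance, and a clear zone remains wherever it is high enough to prevent growth during the first hours of incubation. Here each well holds 1 mg of derivative, a generous dose, and each plate receives about 1.3 × 10^6 CFU, enough for a confluent lawn.

There is no solvent-only well, so it is reasonable to ask whether dimethyl sulfoxide could produce zones itself. It inhibits these bacteria only at high concentrations, roughly 10% or more. The 50 µl is diluted to around 5% by the time it has spread through 1 ml of agar, which takes it only about 4–5 mm beyond the well edge in a standard dish, and it keeps dispersing. It should leave no zone, or at most a very narrow rim. The three inactive derivatives also carry the same volume of solvent on the same plates, so the solvent cannot explain a difference between wells.

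On the S. aureus plates, the two potent derivatives will give distinct clear zones extending well beyond the 8 mm wells. The other three will have growth up to, or almost up to, the well edge. On the E. coli plates, none of the five will give a meaningful zone. Gentamicin will give a clear zone on both species, assuming ordinary susceptible strains, and the triplicates should typically agree within roughly 1–2 mm.

Record the mean diameters, stating that they include the well, so that a reading of about 8 mm means no inhibition. The exact sizes of the active zones depend on both potency and diffusion. The screen will correctly grade two derivatives as active against S. aureus only and three as inactive, and the two hits can proceed to broth dilution for minimum inhibitory concentrations.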